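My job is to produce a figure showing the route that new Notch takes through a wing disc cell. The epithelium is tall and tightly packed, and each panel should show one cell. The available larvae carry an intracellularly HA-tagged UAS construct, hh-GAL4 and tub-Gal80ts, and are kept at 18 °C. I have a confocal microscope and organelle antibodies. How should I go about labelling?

I need a label restricted in both space and time, and I have a switch that acts on a broad region. It's natural to picture such a switch as a dimmer, with everything brightening together. But if cells escape repression on their own schedules, as they probably do, the beginning of the response is a mosaic, and its protein is all young.

That makes the start of Gal80ts inactivation the interesting period. Were I to wait overnight for a handsome posterior stripe, I'd have adjoining cells full of protein of mixed ages. I couldn't assign puncta to their owners or tell which stop came first.

The useful fact is that tagged Notch is already detectable after two hours at 29 °C, in lone cells with unlabelled neighbours, and hasn't yet left the perinuclear endoplasmic reticulum. That gives me my first panel without making clones. I'll fix one batch then, costain for Calnexin, and scan the full height of the epithelium at high magnification, with the anterior compartment as background. If positives run together I'll trim the pulse, and if there are none I'll extend it. The remaining larvae go back to 18 °C, to be fixed after one hour for Golgi, two for apical membrane and four for endosomes, each checked against a marker.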